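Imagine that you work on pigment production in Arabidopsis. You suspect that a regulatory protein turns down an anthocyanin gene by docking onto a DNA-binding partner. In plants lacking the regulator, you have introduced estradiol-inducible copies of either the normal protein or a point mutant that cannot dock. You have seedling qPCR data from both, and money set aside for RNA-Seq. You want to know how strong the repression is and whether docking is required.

Most of us would call the mutant the control. But you have disabled just one surface of an abundant protein, and the rest can still act. In virus-positive Merkel cell carcinoma, YAP1 lowers T antigen expression, while YAP1 that cannot bind TEAD can raise it. That evidence is narrow and predicts nothing specific about plants, so here is how you find out.

First, make GFP plants with the same inducible vector, and grow all three genotypes with estradiol and with solvent alone. Choose replicate numbers from pilot variance.

Second, harvest RNA before the seedlings look stressed, and measure protein and pigment later.

Third, check that a known docking-dependent target responds only to the normal protein. A mutant can pass this check, grow normally, and still affect your gene.

Fourth, and this matters most, give each construct its own estimate. Within each genotype, take log2 of induced over uninduced expression. Subtract the GFP value to get W for the normal protein and M for the mutant, and test each two-sided. The direct comparison gives you only W minus M. If W were minus one and M plus one, you would announce fourfold repression for a protein that achieves twofold.

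Fifth, read the signs. Negative W with zero or positive M supports a need for docking, and positive M exposes an activity of the mutant. Similar shifts suggest another route or overexpression stress.

Sixth, when you sequence, compare each construct with GFP, perhaps requiring a twofold change and adjusted P of at most 0.05. Drop a hit only if the mutant moves it the same way.

Last, to ask whether losing your gene's product explains any pigment loss, restore it from a constitutive promoter, with an inactive version as a control, and verify protein levels by blot. Even a successful rescue leaves open whether the repression is direct.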